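Organisms often give way in artificial conditions to things that they resist in their usual surroundings. My reading today concerned Staphylococcus aureus. Targocil blocks export of a wall polymer and stops growth in broth, yet in serum the polymer can accumulate despite much larger doses. The cause is unknown, so I take only the pattern from it.

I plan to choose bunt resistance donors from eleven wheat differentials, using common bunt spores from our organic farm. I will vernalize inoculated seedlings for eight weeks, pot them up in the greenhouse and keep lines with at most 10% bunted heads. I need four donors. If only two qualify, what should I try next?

Ordering more germplasm is tempting, but I would be judging farm resistance in an artificial setting, where defences can look weaker. My indoor regime is the broth, and the missing donors could be among my rejects.

The 10% bunt cutoff does not travel from field to greenhouse. Extra lines fail indoors, probably because of the prolonged cold, so I must label those nine failures unconfirmed.

My next step would be to sow all eleven outside in autumn with the same spores, in at least two randomized blocks of about 140 plants per plot, for two seasons. Any line staying at or below 10% there remains a donor, to be combined with other effective genes.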